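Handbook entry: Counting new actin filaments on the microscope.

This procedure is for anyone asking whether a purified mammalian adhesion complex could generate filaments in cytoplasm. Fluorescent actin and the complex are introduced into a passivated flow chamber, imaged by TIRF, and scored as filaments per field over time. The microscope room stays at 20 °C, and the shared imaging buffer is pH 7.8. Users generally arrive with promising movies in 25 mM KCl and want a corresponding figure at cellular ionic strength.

1. Change to 100 mM KCl, pH 7.0 and 37 °C together. Salt alone weakens electrostatic binding and can erase nucleation by activated talin-vinculin that warm, neutral conditions would support. Counting filaments directly does not remove this chemistry.
2. Adjust MOPS imaging buffer at 37 °C, heat both stage and objective, and measure the chamber temperature. An unheated oil objective cools the field you are watching.
3. Image actin alone first, and dilute it until filaments are countable. Spontaneous assembly will be faster.
4. Compare actin alone, each partner and the complex at equal times. Only an excess over matched controls indicates stimulation.
5. Include chambers with and without complex at 25 mM KCl, pH 7.8 and 20 °C. They verify that day's protein. Failure in both conditions suggests a poor or incompletely activated preparation.
6. After a positive result, increase KCl toward 150 mM and test profilin, because either may suppress nucleation.
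7. Report salt, pH and temperature with every count. Recovery is established for just one activated protein pair, so check each new complex.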